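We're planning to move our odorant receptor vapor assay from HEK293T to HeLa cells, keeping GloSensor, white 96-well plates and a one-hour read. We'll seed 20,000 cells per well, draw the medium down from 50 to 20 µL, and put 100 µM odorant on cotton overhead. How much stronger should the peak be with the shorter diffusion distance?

You would be gaining speed by taking away some of what your sensor lives in. A diffusion estimate counts the gain, but treats the sensor's performance as fixed, which is unsafe with living cells.

Your HeLa cells will have less water to buffer evaporation and a smaller supply of reporter substrate. If the signal suffers, you could mistakenly reject them as poor hosts.

With HEK293T cells, the thinner layer actually cuts the peak to roughly a third, probably for one or both of those reasons. I suspect that yours will fall too, though that figure may not carry over. Begin with 50 µL throughout. To settle it, try 10 µL steps from 20 µL upward, passing 50 if the cotton stays clear. Subtract unstimulated wells of matching volume, compare peaks in three independent runs, and keep the winning volume constant thereafter.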